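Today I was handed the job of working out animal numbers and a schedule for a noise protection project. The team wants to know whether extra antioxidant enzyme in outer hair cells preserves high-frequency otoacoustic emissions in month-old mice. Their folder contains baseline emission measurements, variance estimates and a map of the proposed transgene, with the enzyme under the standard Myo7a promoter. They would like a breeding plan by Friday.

High-frequency emissions depend on basal outer hair cells, where this promoter is essentially silent. It copies the canonical isoform's pattern, and those cells seem to draw their MYO7A from another start site. The gradient is still there at one month. No sample size would help, since we could dismiss the enzyme without ever having expressed it in the relevant cells.

My schedule therefore starts with a new construct, aimed at basal outer hair cells at one month. After checking candidates' transcription starts and reporter patterns, I expect to propose CAG, a floxed stop, tagged enzyme and polyA, crossed to Myo15-Cre. Its onset around day 4 is early enough here.

That driver is a conventional choice that we must verify. I will budget for month-old cochleae imaged identically in all three turns, with the positive fraction and tag-to-MYO6 ratio scored separately for inner and outer hair cells. Once the basal outer rows pass, we can breed cohorts sized from the variance estimates, including Cre-only littermates as controls.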